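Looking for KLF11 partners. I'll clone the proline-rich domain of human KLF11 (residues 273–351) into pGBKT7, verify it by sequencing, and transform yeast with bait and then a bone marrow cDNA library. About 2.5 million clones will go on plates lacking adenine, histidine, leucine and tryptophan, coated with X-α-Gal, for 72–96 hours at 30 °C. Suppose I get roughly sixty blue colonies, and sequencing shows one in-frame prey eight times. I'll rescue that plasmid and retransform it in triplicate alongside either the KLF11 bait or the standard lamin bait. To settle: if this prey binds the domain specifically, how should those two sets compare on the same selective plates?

The way your retest could look perfect and still mislead is if the KLF11 bait activated the reporters by itself. Proline-rich regions of transcription factors can act as activation domains, and the lamin comparison cannot reveal this, because it removes the very construct responsible. Any prey would then grow with KLF11 and fail with lamin.

Your screen already tests that possibility, however. Every library clone carried the bait, so autoactivation strong enough to give reliable growth on these plates would have produced a lawn or many thousands of colonies. Sixty from 2.5 million is about one in 40,000. Weak activation with occasional escape could explain some of those colonies, but it would pick up largely unrelated preys and would not give consistent growth after fresh transformation. Recovering one in-frame prey eight times also argues against it, particularly if the inserts have different endpoints. Including bait with empty prey vector is a cheap formal confirmation, and I would expect it to be negative.

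The prey could instead bind the Gal4 DNA-binding domain or activate the reporters independently, but either would also produce growth with lamin, so your design covers that.

If binding is specific, all three KLF11 plus prey transformations should give blue colonies on the quadruple dropout X-α-Gal plates within about three to five days, while the three lamin plus prey transformations should give essentially no growth. Both sets should grow comparably on plates lacking only leucine and tryptophan, confirming that they received both plasmids. That pattern supports a specific interaction with residues 273–351 in yeast.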